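You might decide that calcium is essential when an engineered light-harvesting protein won't assemble without it. Yet ordinary buffer salt can, for unknown reasons, erase the weak assembly that would otherwise occur. Calcium may merely help.

Likewise, some copper enzymes that cut polysaccharides give poor yields in phosphate buffer, which slows their activation and shortens their lives. In both cases, an abundant supporting ingredient changes the process under study.

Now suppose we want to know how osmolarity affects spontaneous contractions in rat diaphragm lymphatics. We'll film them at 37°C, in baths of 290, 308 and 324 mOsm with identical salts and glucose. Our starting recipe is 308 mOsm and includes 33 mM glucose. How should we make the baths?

We must trade some glucose for a filler, and at tens of millimolar even feeble side effects add up. That filler is our salt or phosphate, except that its dose follows our variable, so we would credit its effects to osmolarity.

Sorbitol is such an offender. At constant osmolarity, substituting 16.5 mM slows these vessels by about a fifth within ten minutes. Use 16.5 mM glucose with 1, 16.5 or 33 mM mannitol. High glucose can also suppress contractions, so first check your levels against about 5 mM, and validate the swap at a non-suppressive level. Mannitol is reliable for only about twenty minutes, so equilibrate without it, record five minutes in the mannitol control, and spend the remaining fifteen on one test bath.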